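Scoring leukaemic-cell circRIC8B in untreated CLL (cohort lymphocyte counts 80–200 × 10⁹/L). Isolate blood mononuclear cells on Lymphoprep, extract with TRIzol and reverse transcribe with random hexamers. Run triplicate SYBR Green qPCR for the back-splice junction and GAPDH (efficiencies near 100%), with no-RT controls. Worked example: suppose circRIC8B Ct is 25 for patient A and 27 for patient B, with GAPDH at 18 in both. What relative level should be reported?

My first question is whose RNA I am measuring, since Lymphoprep also collects T cells, NK cells and monocytes. Those total roughly a few to ten × 10⁹/L, so at these lymphocyte counts I expect about 90–95% or more of the preparation to be leukaemic. Contaminants would need around ten to twenty times more circRIC8B per cell just to supply half the signal. Nothing here suggests that, so I see no need to sort.

Could linear RIC8B or genomic DNA contribute? Back-splice primers should not amplify the ordinary linear transcript, and the no-RT controls cover DNA. Random hexamers suit a circle lacking a poly(A) tail, so with a single melt peak I would trust the product.

That leaves the arithmetic. Patient A has a ΔCt of 25 − 18 = 7, and patient B has 27 − 18 = 9. The ΔΔCt is −2, and each cycle represents a doubling.

I would report about fourfold higher GAPDH-normalized leukaemic-cell circRIC8B in A than in B. The individual 2^−ΔCt values are 0.0078 for A and 0.0020 for B.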